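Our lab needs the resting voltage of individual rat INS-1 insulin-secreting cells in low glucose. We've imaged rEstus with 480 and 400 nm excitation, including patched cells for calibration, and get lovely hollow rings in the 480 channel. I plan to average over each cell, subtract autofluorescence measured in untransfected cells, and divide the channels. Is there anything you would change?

Yes, measure only the rings. Their hollow centers may conceal voltage-insensitive sensor that is bright at 400 nm, making cells read variably too depolarized. Subtracting sensor-free cells leaves that signal behind.

Trace each ring narrowly at 480 nm, overlay it at 400 nm, and erase sections touching internal spots. Divide background-subtracted mean F480 by background-subtracted mean F400 using exactly those pixels, and rebuild your calibration the same way.

The evidence is qualitative and from HEK293T cells, so inspect your own 400 nm images and see whether widening the ring inward lowers the ratio.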